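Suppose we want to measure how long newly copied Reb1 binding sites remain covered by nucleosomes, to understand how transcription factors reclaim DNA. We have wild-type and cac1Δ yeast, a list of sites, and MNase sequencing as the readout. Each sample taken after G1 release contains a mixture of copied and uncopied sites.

Isolating copied sites requires a label, so the measured strain difference equals the genotype effect plus any difference in label effects. EdU's effects need not cancel, since doses that wild type tolerates can activate the checkpoint and obstruct replication in cac1Δ. Evidence is qualitative, so check against unlabelled cultures.

Isotopes preserve DNA chemistry. Therefore, grow both strains on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, switch to light medium during arrest, and release. Semiconservative replication makes copied DNA heavy-light, while uncopied DNA stays heavy-heavy. Separate purified MNase fragments in CsCl, sequence both fractions and compare site coverage over time.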